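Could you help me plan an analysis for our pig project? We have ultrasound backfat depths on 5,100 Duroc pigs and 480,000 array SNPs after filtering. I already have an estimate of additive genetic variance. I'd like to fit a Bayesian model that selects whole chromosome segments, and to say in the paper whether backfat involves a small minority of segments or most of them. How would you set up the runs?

I would use two stages, because you have nearly a hundred markers per pig. A direct fit with a common effect variance could answer "most of them" even if few matter. Segment-specific variances would largely hand back your starting guess.

First, define W segments of about 1 Mb and retain about 50,000 evenly spaced SNPs. Within an active segment holding m SNPs, include each with probability min(1, k/m), taking k = 10. Use a common variance with prior mean Va/(H × P₀ × W × k), where Va is your genetic variance, H is mean heterozygosity and P₀ is the starting proportion. Launch chains from 0.04 and 0.4, sampling the proportion from Beta(1 + w, 1 + W − w), with w segments active.

Distrust results that follow their starts or approach one. This procedure rests on cattle simulations, so confirm that it recovers known proportions simulated on your pigs.

Second, freeze the proportion at its posterior mean, restore all SNPs, set k = 2 and recalculate the variance prior. Rerun at the first stage's credible limits to assess sensitivity.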